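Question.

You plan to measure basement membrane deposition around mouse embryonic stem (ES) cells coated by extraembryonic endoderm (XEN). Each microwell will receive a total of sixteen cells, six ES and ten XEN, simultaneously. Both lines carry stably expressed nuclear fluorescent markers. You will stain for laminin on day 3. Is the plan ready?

Model answer. Label dilution during division is no concern, because the cells keep making their markers.

One population is being supplied plentifully to a limited surface. That can displace other claimants, as wrong peptide sequences take spectra from correct ones in database searches. In three-lineage embryo models, XEN binds ES more strongly than trophoblast stem cells do, so ten XEN cells instead of five can lock trophoblast out. Evidence across labs is mixed, so check this when building those models.

Displacement requires a second claimant, however, and these wells contain no trophoblast. Enclosing ES alone is the goal. Run the plan with six ES and ten XEN cells, identify coated aggregates by their markers on day 3, and measure laminin between core and coat.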